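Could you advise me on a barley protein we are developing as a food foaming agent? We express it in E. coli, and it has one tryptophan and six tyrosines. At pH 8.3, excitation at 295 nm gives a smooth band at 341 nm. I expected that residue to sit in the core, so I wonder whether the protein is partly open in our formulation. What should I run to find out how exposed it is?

Most people would subtract the buffer and run an acrylamide series. That cannot settle this, because some protein tyrosines ionize around pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. Mixed with buried tryptophan, it can produce one smooth band and a straight quenching plot.

First replace the tryptophan with phenylalanine and record that variant at the same concentration, pH and settings. If it barely emits, go ahead with acrylamide.

If it emits appreciably, follow its absorbance at 295 nm across pH, alongside free tyrosine, and fit the pKa. A transition near your formulation's pH suggests tyrosinate, although you must exclude impurities and unfolding. Subtracting the variant's spectrum is only approximate, since mutation can change the background.

To see the site alone, grow a tryptophan auxotroph, wash it, starve it for about 30 minutes, and add 7-azatryptophan before induction. Excite at 310 nm and read near 380 nm. Check that unlabelled protein shows no band and labelled protein folds and foams normally, then run your quenching series on the labelled sample.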